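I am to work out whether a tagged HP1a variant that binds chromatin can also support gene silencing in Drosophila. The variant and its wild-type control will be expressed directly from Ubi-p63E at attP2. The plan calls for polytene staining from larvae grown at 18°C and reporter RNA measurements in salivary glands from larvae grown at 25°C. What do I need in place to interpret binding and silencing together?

A constitutive promoter does not guarantee the same amount of protein at two rearing temperatures. In adult msl-1-null females co-expressing wild-type MSL1 and MSL2-FLAG from Ubi-p63E at 86Fb, both proteins are more plentiful at 18°C than at 25°C. My GAL4/UAS instincts would have predicted the reverse.

I have a different protein, site and stage, and the effect is unproven for all three. I therefore have no basis for assuming either extra HP1a or an equal amount. If the doses differed, I could end up saying that the variant binds without silencing when I had really measured each property at a different concentration.

My starting point will be a direct measurement in glands.

1. Within each assay, I will keep variant and control at the same temperature and transgene copy number.
2. For each construct, I will divide the eggs of one cross between 18°C and 25°C.
3. I will dissect glands from wandering third instars of one sex, choosing by stage because the cooler larvae develop more slowly.
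4. I will run twofold dilutions of both extracts on one gel and normalize to a total-protein stain.
5. I will probe for the tagged protein and for partners such as Su(var)3-9.
6. I will confirm any difference with a separately reared batch.

Similar levels would let me keep the two-temperature plan with no dosage adjustment. A reproducible difference in either direction would mean holding back the joint interpretation until the main result stands at a common temperature. My first attempt would then be to prepare spreads at 25°C, from the same cultures that supply the RNA.

I will schedule the divided cross ahead of the main collection and let the gland blot determine which incubators I book.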